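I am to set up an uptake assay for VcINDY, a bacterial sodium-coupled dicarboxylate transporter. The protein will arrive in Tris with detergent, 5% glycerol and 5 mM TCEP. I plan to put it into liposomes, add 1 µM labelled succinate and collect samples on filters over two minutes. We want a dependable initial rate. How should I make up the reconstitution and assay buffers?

Copying the storage recipe would be easiest, but it would leave a protective additive five thousand times more abundant than the molecule I am following. With such numbers, an interaction I would normally ignore can govern the result. I remember that iohexol, used in bulk to make tissue transparent, dims some of the very dyes the microscopist wants to see. Nobody knows how, but more iohexol means less signal.

What could interfere here? Succinate is recognised by two carboxylates, and TCEP has three on flexible arms. It looks too large, but it can probably offer the site two and leave the rest in solvent. I would get counts near background and blame my reconstitution.

The amounts have to come from experience with this protein: 5 mM TCEP abolishes uptake, while 0.5 mM does not inhibit, and neither does 5 mM β-mercaptoethanol. I will leave out reductant unless it is needed, and otherwise use β-mercaptoethanol. I will also calculate the TCEP carried over with the protein and keep it at or below 0.5 mM. Before fixing the recipe, I will compare its initial rate with additive-free and protein-free controls, matching final pH, sodium and potassium.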